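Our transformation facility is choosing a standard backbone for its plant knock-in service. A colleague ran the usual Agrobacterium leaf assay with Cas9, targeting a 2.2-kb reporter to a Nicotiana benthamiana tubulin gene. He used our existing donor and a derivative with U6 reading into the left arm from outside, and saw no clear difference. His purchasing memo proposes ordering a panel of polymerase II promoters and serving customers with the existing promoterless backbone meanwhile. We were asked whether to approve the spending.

The order should wait until U6 has been tried at the other end. The memo treats one arrangement as a verdict on a whole promoter class, although moving U6 to the right end and reversing it can turn no effect into a gain of severalfold. Insert length does not rescue the argument, because loosening the donor duplex may not take a full-length transcript. The interim proposal is risky too, since customers could pay for a hundred promoterless regenerants and receive no knock-in.

We recommend the following revision.

1. Reword the finding as no gain from left-end, forward U6 at this locus.
2. Add a donor with U6 outside the right arm, directed antisense to the insert. Match it to the existing pair, with releasing guide sites around each whole module.
3. Infiltrate the three side by side on at least three independent occasions, with the same nuclease, guides and intron-containing, in-frame reporter. At two days, divide each reading by the promoterless reading.
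4. Adopt the strongest design, and revisit the promoter panel if neither placement helps. Jobs that cannot wait for screening should receive the right-end reverse donor.
5. Consider offering staggered-cutting vCas9 and tethering. For the latter, put piggyBac terminal repeats around the donor and fuse integration-defective transposase to the Cas9 C-terminus, since an N-terminal fusion can impair cutting. Do not advertise multiplied gains.
6. Quote ln(0.05)/ln(1−p) regenerants per job for a 95% chance of at least one event at frequency p. This is about 100 at an assumed 3%.
7. Release lines after sequencing both junctions from outside the arms and confirming full-length insertion and segregation in progeny.

The facility should keep both U6 backbones available. Little is known about how the preferred end varies among loci, or whether position or direction matters more, so new targets should get the same leaf screen.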